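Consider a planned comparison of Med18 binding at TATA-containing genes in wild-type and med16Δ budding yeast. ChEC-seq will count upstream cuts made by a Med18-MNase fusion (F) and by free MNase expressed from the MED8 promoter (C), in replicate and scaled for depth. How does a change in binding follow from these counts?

Reading F/C directly can understate mutant binding, because Med16 deletion raises C in budding yeast. If C rises c-fold and F rises f-fold at constant binding, F/C changes by f/c, with f undetermined.

So compare C between genotypes, and blot the fusion. If only C shifts, add log2(upstream/gene-end signal), using 500 bp windows. Multipliers common to both windows cancel, though that doesn't prove this ratio better. Require unbound ends without selective accessibility changes, and low, matching control ratios well below the wild-type fusion's.

Report gene-set changes both ratios support. If fusion abundance changes, try rapid depletion.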